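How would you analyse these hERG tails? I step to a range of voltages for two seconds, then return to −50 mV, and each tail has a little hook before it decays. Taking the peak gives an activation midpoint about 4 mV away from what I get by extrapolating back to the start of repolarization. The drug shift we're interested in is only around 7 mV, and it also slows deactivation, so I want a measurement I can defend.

I would use the extrapolated amplitude and report the peak analysis as a check. The hook is normal recovery from inactivation. Some channels close before the peak, so a drug that slows deactivation can change how much the peak underestimates activation.

- Subtract leak and exclude the capacitive transient.
- Fit the decay with two exponentials plus a constant, starting after the hook, about five recovery time constants into the tail. Record several seconds to constrain the slow component in drug.
- Extrapolate to the start of repolarization and fit a Boltzmann for each cell and condition. If small tails fit poorly, share time constants across sweeps within each condition.
- Report the paired midpoint shift with its confidence interval, alongside time-matched vehicle controls.

The 4 mV discrepancy cancels if it is the same in control and drug, so calculate the shift both ways. If the results disagree, insert a 5 to 10 ms step to about −100 mV before the tail, adjusted to recover channels with minimal closure.

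Two seconds is usually too short for hERG to equilibrate near its midpoint, especially at room temperature, so altered kinetics alone could produce your shift. Call it an isochronal midpoint, and repeat a few cells with 10 second steps, allowing complete deactivation between sweeps. A shift that persists is much easier to defend.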